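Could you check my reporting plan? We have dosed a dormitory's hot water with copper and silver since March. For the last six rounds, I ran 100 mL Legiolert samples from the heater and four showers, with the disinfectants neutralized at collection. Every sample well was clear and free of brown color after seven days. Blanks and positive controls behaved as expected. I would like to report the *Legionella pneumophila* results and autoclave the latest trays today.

Go ahead with both. Legiolert misleads when other bacteria turn wells brown or turbid, which can happen repeatedly at one outlet while another gives true positives. That is why randomly chosen positive wells from every tray need species-specific PCR before disposal or reporting. Your sample trays have no positive wells, so there is nothing to confirm. Report each sample as less than 1 MPN/100 mL of culturable *L. pneumophila*, with its location and date, and autoclave the trays. If a later round gives positive wells, keep those trays for testing.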